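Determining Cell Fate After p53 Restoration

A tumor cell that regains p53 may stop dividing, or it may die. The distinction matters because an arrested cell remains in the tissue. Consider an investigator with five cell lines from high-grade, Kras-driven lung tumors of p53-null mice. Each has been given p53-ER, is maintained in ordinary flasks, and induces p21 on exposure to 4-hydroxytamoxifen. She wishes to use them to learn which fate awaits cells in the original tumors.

Her most consequential choice is the culture format. Lines of this kind can show arrest alone on plastic, whereas in Matrigel, as in the animal, arrest is accompanied by apoptosis. Death should therefore be measured in three dimensions, with monolayers serving as the comparison.

Cells are embedded in a cold 3:2 mixture of Matrigel and medium, set at 37°C, and grown under medium for two days. Both formats then receive 100 nM 4-hydroxytamoxifen or vehicle, renewed daily, as do control cells without the fusion. Three days later, undisturbed gels are stained with calcein AM and ethidium homodimer, and dead / (live + dead) is determined at several depths. Companion wells provide cleaved caspase-3 staining for apoptosis and EdU labeling for arrest.

Apoptosis is inferred when the dead fraction and caspase signal both exceed those of vehicle controls in the same format. Death restricted to the cores of large colonies may be spontaneous.

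Support for this effect is narrow, its mechanism is unknown, and laboratories report differing outcomes. Investigators should verify it by comparing formats in their own lines.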